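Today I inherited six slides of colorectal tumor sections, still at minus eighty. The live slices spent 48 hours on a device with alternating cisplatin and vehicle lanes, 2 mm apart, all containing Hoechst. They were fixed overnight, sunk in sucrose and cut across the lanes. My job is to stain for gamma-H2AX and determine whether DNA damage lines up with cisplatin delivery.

I thought leaving out DAPI would preserve the lanes, but the Hoechst already present can spread across all nuclei once I rehydrate. I need the lane positions first.

After warming the slides in a closed desiccant box and drying them in the dark, I will scan whole sections with no liquid or coverslip and confirm bands 2 mm apart. Only then will I stain. Matching holes and edges, never gamma-H2AX, will let me transfer the centers and compare positive area fractions in equal cisplatin and vehicle strips. Since the evidence for spreading is qualitative, I will wet and rescan a spare.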